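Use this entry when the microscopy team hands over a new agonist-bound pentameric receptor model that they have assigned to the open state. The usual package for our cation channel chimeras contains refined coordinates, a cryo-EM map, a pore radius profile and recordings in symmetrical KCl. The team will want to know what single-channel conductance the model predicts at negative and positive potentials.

1. Apply 5 kcal/mol/Å² to the backbone for 5 ns, fade it over 20 ns, and run free for 25 ns, so that release is gentle.
2. Never skip relaxation. Run about four 1 µs replicates without voltage, retaining only agonist distance restraints near 0.25 kcal/mol/Å². Extracellular entryways can be cramped above an open pore, and freezing them can fake rectification by lowering inward current severalfold.
3. Wait for stable domain RMSDs, hydration and opening radii, because early frames retain the starting geometry.
4. Nominate at least two representative, hydrated, open frames before measuring currents, to avoid selection bias.
5. Hold each backbone to its nominated frame at 5 kcal/mol/Å², because voltage can distort it. Include the original model to reveal what changed.
6. Impose 0, ±100 and ±250 mV, with field equal to voltage over box height. Crossings are random, so collect at least three 150 ns runs apiece.
7. Compute net charge per time, and check both slopes and their ratio against recordings. The procedure is only lightly validated, and outward values may come out high.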